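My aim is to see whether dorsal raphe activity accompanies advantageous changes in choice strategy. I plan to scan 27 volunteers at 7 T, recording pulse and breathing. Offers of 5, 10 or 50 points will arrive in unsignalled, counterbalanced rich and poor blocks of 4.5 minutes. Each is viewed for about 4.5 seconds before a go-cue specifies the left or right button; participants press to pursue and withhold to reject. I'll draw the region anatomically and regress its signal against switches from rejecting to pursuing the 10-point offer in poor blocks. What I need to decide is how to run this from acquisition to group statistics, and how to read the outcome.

Let's start with the button. Delaying the cue postpones choosing a hand, but participants can still prepare to move. However, repeated pursuits require the same press, so movement would have to differ specifically on switches to explain a switch-versus-repeat effect. With pursuit and reaction time modelled, little should remain.

The raphe also borders pulsating cerebrospinal fluid. That noise is substantial, but must follow switches to mimic our effect, and our physiological recordings let us remove much of it.

We can go ahead, using roughly 1.5 mm voxels, an echo time near 20 ms, repetition under two seconds, distortion correction and brainstem-focused registration, with minimal smoothing. We model offer onset and go-cue separately, jittering where possible, and include value, block type, pursuit, reaction time, switches, motion and physiology. Filtering should spare the nine-minute block cycle. We then test each participant's contrast of switched versus repeated 10-point pursuits in poor blocks against zero across the group, comparing it with rich blocks and an adjacent fluid region. A positive effect absent from fluid means raphe-region activity accompanies switching, and a larger effect in poor blocks ties it to advantageous switching. Neither establishes serotonin release or causation, and a null with few switches is inconclusive.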